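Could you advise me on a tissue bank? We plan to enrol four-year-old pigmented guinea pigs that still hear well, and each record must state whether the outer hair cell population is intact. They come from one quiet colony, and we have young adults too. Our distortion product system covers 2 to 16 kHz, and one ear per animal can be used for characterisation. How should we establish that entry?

Be careful about certifying a whole population from a response it produces. When less than the full complement can give a full response, partial damage passes inspection. Cancer cells on an androgen receptor blocker offer an example: knocking down the receptor slows their assembly of stress granules, but strong stress conceals this, probably by making its help unnecessary.

A two-tone test might be similarly easy to pass, and your bank would then distribute depleted ears labelled intact.

Aged mice with good hearing can keep their emissions despite losing up to three quarters of the outer hair cells at the matching site, with the apex affected first. The mechanism is unresolved, and guinea pigs need their own check. Use the available ear for whole mounts stained with phalloidin and for myosin VI. Count 100-micrometre lengths in every turn, and enter percentages of young colony density at matching positions, noting which ear was counted. For animals with recordings alone, write "emissions maintained at the levels tested; substantial cell loss not excluded".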